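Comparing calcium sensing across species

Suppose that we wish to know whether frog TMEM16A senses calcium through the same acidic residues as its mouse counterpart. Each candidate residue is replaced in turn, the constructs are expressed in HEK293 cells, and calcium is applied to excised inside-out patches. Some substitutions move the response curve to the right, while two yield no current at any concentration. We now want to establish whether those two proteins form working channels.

A positive control must survive the mutation under study. More calcium does not meet this requirement, and neither does strontium, because both depend on the same oxygen ligands. Potency on wildtype is a poor guide to what will. In mouse TMEM16A, cadmium is roughly three orders of magnitude less potent than calcium, yet it opens binding-site mutants that ignore 10 mM calcium or strontium. No engineered cysteine is involved.

Because that evidence comes from the mouse protein, first screen chemically different ions on the frog wildtype and its weakest mutants. Include cadmium from 10 µM to 10 mM, in chelator-free 140 mM NaCl and 10 mM HEPES at pH 7.2, and record at +60 mV. Adopt the ion whose potency changes least with mutation, and apply it after every calcium series. Confirm that its current washes out and is missing from untransfected patches.

A response to this ion alone identifies channels that reach the membrane and open but are poorly activated by calcium. A patch that responds to nothing leaves the question unanswered.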